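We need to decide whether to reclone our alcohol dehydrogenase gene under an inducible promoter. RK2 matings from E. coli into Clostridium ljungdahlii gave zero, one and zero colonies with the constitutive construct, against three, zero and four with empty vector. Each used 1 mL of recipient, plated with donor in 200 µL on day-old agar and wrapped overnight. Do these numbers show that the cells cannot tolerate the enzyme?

They cannot show that while even empty vector barely transfers. Wet matings suppress yield, and your small inoculum compounds the problem. Repeat both with about 40 mL each of recipient and donor, concentrated together to around 100 µL. Spread on plates dried unsealed at 37 °C for one to two days and then made anaerobic. Omit the wrapping so the mixture dries right down. Drying has limited supporting evidence, so confirm that the control improves. Consider recloning if the construct still lags in transconjugants per recipient across triplicates.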